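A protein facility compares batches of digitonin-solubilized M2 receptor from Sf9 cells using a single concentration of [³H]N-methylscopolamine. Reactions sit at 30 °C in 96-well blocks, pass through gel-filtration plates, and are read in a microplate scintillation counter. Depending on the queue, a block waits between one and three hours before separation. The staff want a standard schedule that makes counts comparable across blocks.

Each well records occupancy at the moment of separation. Here occupancy reflects two processes: rapid binding, which peaks around 20 minutes, and a slow decline, apparently toward a lower-affinity state. Dissociation can look single-exponential throughout, so five half-lives is an unsafe guide.

Represent the counts as a final level P plus a decaying surplus, A·exp(−k_slow·t). Since binding starts at zero, the fast term must have amplitude P + A, giving the empirical curve

B(t) = P + A·exp(−k_slow·t) − (P + A)·exp(−k_fast·t).

Once the fast term vanishes, a well reads high by the fraction (A/P)·exp(−k_slow·t). Blocks separated earlier therefore look richer, and even a uniform three-hour wait leaves a surplus.

To set the schedule, separate replicate wells below, near and above Kd repeatedly during the first hour, then at 3, 6, 9, 15 and 21 hours. Fit with P free. Expect constant, nonzero counts from 9 hours onward, and process blocks at about 15 hours. Verify those endpoints against an independent saturation curve. Counts that keep falling would suggest inactivation.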